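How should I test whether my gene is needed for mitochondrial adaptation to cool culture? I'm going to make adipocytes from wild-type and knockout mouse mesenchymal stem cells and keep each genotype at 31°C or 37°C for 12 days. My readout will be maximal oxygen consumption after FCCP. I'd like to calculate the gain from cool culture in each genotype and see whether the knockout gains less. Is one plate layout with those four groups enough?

Each maximum you record comes from two things, the state the cells reached in culture and the conditions inside the analyser. Wild-type cells of this kind, once adapted to 31°C, outperform controls in a 31°C assay, yet show the same maximum in a 37°C assay. That holds with 1 µM FCCP in glucose, pyruvate and glutamine without added fatty acids. At the default temperature, you could therefore see no gain in either genotype, even if the knockout completely prevents adaptation.

Your layout is fine, but you need to run it twice.

1. Assay all four groups side by side at 31°C, and a matched set at 37°C.
2. Titrate FCCP for every group at both temperatures, so that a limiting dose doesn't pass for a phenotype.
3. Subtract each well's rate after rotenone and antimycin. This background is higher in adapted cells at 31°C.
4. Within each assay temperature, calculate gain = adapted maximum − control maximum for each genotype.
5. Test wild-type gain minus knockout gain directly, as a genotype-by-culture interaction across independent preparations, separately for each assay temperature.

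Check basal respiration too. Expect it to be about 2.5-fold higher in adapted wild-type cells in either run. Combined with an equal maximum at 37°C, that resembles lost reserve without demonstrating it.

Will this definitely expose a knockout defect? No. Your knockout's response to assay temperature is unknown, and suddenly cooling the controls lowers their respiration, which could widen either gain. Back it up with mitochondrial DNA, ADP-stimulated respiration of isolated mitochondria, and blots for NDUFB8, SDHB and UQCRC2. They support a capacity gain when they rise together and match the cool assay.

If titration restores the wild-type gain at 37°C, switch doses. If both temperatures agree, keep one. If the gain appears only at 31°C, compare genotypes there, keep the warm run alongside it, and give the assay temperature with every maximum.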